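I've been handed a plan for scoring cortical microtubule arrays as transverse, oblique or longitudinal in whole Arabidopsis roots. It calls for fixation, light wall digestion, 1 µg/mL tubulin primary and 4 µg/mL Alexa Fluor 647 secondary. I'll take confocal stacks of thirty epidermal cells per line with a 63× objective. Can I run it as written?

A dense network, thick tissue and plenty of dye remind me of a problem in localization microscopy. When molecules must be pinpointed separately, overlapping flashes and unfocused glow can destroy the image. In root dSTORM, this much secondary can do just that, and dilution toward 0.04-0.1 µg/mL can help. Labs report differing results, so for dSTORM I'd check by titrating, stopping before filaments broke up.

But that failure needs an analysis that fits individual emitters, and mine has none. A confocal sums the light from all the dyes in its focal spot, so simultaneous emission is simply useful signal, and its pinhole rejects most light from other planes. Extreme dilution would only dim my arrays. The plan is ready, and I'll stain at 4 µg/mL and collect the stacks.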